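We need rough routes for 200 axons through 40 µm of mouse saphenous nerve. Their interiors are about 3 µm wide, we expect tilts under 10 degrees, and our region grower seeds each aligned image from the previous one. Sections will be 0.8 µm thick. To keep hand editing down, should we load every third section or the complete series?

Your choice sets how stale each starting guess will be. When a method reuses an old position to find something small, every irregularity between observations eats into its margin, and an estimate based on smooth motion leaves those out.

A 10 degree tilt over 2.4 µm gives a shift of about 0.4 µm, comfortably within your 1.5 µm radius. But real axons meander and change outline, and sections align imperfectly, which is probably why that reassurance fails. The shorter stack is likely to interrupt you more.

Load the complete series. For interiors below about 4 µm, the extra failures at each transfer outweigh the transfers saved, however rough the routes you need. As a provisional budget, 200 axons × 50 images × 0.05 stops gives 500 corrections. Expect about 45% more, around 725, with every third section. Rates may differ with your software, so refine that budget on a short stretch.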